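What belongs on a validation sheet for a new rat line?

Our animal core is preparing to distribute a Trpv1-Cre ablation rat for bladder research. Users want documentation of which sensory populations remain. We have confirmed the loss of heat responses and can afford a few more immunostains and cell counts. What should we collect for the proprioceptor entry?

The customary choice is lumbar ganglia plus a leg muscle, but that mostly samples limb proprioceptors, which differ molecularly from those serving the trunk. In mice, prenatal Trpv1 expression makes this driver recombine in proprioceptors that supply back muscles and contact the median motor column.

Add mid-thoracic parvalbumin/Runx3 counts, absolute numbers of innervated erector spinae spindles, and VGLUT1 bouton counts on ChAT-labeled median column neurons. Compare with littermates, and certify back and limb separately. The mouse pattern may not transfer to rats, so map your line with a reporter at both levels.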